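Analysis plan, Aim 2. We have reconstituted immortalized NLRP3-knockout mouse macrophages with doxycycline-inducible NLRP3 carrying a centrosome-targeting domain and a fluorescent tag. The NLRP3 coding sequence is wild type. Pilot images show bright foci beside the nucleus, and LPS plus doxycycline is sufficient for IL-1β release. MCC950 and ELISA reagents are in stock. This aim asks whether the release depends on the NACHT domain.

A quick MCC950 test could wrongly label this fusion NACHT-independent. The drug holds NACHT closed, and forced clustering appears to loosen that conformation. Release may therefore remain near vehicle despite an unmutated binding site and dosing before expression. Our conclusion will rest mainly on other inhibitors and on ATP dependence.

1. We will confirm the construct's class by imaging and measuring IL-1β after priming and induction, with and without nigericin. Foci with trigger-free release predict possible resistance, whereas a need for nigericin predicts sensitivity.

2. We will titrate MCC950 at 0.1–10 µM beside the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the indirectly acting deubiquitinase inhibitor G5 (0.3–1.25 µM). Compounds will be added 30 minutes before LPS and doxycycline, and supernatants collected about 11 hours later.

3. Each response will be reported as 100 × treated/vehicle within the same construct.

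4. We will verify MCC950 on nigericin-stimulated wild-type NLRP3 and on R258W, a sensitive mutant that shares the trigger-free schedule.

5. We will test the panel on a trimerized pyrin domain, which recruits ASC without NACHT. Only doses that spare it will be interpreted, because inhibition there indicates effects on priming, viability or downstream steps.

6. We will disable ATP binding in the fusion with a Walker A mutation.

If the fusion resists MCC950 but responds to the other compounds and needs ATP binding, we will conclude that it signals through NACHT. If it resists everything and needs no ATP binding, we will suspect that the tag simply brings pyrin domains together.

These expectations rest on a few engineered mouse constructs, and loosening has not been measured directly. We will present it as an inference and will not extend our findings to human or endogenous NLRP3.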